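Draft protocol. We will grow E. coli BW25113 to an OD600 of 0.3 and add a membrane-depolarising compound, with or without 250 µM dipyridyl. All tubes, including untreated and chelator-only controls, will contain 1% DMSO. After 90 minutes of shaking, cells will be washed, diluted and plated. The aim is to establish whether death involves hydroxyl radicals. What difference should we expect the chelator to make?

Comments. Extra solvent from a second stock would be the usual objection, but DMSO is matched throughout, although it scavenges hydroxyl radicals and should be kept as low as solubility allows.

The weaker point is that the tool is checked for harm in unstressed cells and then trusted in stressed ones. An intervention that healthy cells tolerate may burden damaged cells, or fail to have its intended effect in them. Should that happen when chelation meets depolarisation, survival will be lower than you anticipate, and radicals may be excluded without having been tested.

Do not count on rescue, therefore. Dipyridyl can leave control counts untouched while increasing the radical signal, DNA breaks and lethality of a membrane-active compound. This has narrow support, and other groups see protection with other agents, so find out which applies here:

1. Run compound and solvent with 0, 250 and 500 µM dipyridyl, using at least three independent cultures.
2. Measure CFU and hydroxyphenyl fluorescein (HPF) signal in every condition, including no-dye controls for the cytometer.
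3. At each chelator dose, calculate log10(CFU without compound / CFU with compound).
4. Read persistent killing as evidence that radicals are probably unnecessary only if HPF returns to baseline. If HPF holds or rises, record the test as inconclusive. Greater killing indicates an interaction with the chelator.
5. Even if you obtain rescue, compare killing and HPF aerobically and anaerobically without dipyridyl. Use anaerobic starters and oxygen-purged medium, and verify that an obligate aerobe fails to grow.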